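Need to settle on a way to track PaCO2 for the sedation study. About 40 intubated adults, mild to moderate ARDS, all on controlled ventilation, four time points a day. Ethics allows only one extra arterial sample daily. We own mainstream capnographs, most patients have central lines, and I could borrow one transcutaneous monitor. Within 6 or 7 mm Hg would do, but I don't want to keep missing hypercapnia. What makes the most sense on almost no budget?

I would use central venous gases, corrected against the daily arterial sample. Central venous PCO2 usually runs about 4 to 6 mm Hg above arterial when circulation is adequate, and is little affected by the changing dead space that makes ordinary end-tidal miss hypercapnia in ARDS. Its errors also tend towards overestimation, which is the safer direction for you. Confirm that ethics covers the venous draws, and check the cost of four venous gases per patient per day.

- At the first time point each day, draw arterial and central venous samples together, after 20 minutes without suctioning or ventilator changes. Subtract that patient's difference from the next three venous values.
- Use the same lumen each time, pause its infusion if safe, discard about 5 mL, and analyse within 15 minutes. Avoid femoral lines and lumens carrying vasopressors or bicarbonate.
- Record a one-minute median end-tidal value with every sample, and leave the capnograph running. An unexplained change of 5 mm Hg in either direction deserves a look, since a fall can mean more dead space.
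- Agree on a trigger for clinical review, such as an estimated PaCO2 above 50 mm Hg or a rise of 8. A raw venous value below 45 makes arterial hypercapnia very unlikely.

The correction becomes unreliable when cardiac output changes, so flag shock, escalating vasopressors or a venous to arterial difference above about 8. Use any clinically ordered arterial gases as free checks.

If venous gases are refused or too costly, seek approval for a breath-hold reading in stable patients without breathing efforts or brain injury. Set 10 breaths per minute at I:E 1:2, hold at end-inspiration for 10 seconds, read PCO2 at the end of the first 4-second exhalation, then restore the settings. Alveolar gas mixes and slow units empty, so this averages 1 to 2 mm Hg above arterial, usually within 6 or 7 of that. Above 48 suggests hypercapnia, but lower readings do not exclude it. The method is not well established, so check it against the daily arterial sample, drawn just before the hold.

Save the transcutaneous monitor for patients without a central line, or for when you need a continuous trend. Allow 10 to 15 minutes to stabilise at about 42°C, and price the membranes and calibration gas first. Failing these, fall back on ordinary end-tidal plus the daily gap, recalibrating after PEEP changes or proning whenever a clinical gas is available.

In the first ten patients, test yesterday's offset against today's arterial result to see whether you are staying within 6 or 7 mm Hg.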